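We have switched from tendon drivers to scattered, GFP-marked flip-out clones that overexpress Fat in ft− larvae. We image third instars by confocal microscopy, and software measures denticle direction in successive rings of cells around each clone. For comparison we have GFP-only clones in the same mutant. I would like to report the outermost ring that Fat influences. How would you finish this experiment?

Make the same Fat-expressing clones in ds− larvae, with GFP-only clones in ds− larvae as their own baseline. Without Dachsous, Fat has no bridging partner, so this pair reveals changes that need no signal. Your present comparison would count those as reach.

Ring by ring, take Fat clones minus GFP-only clones within each mutant, then deduct the ds− difference from the ft− difference. Calculate confidence intervals across larvae. Move outward and stop counting when the excess is no longer distinguishable from zero. Check that clone sizes are comparable, because you are assuming similar side effects in both backgrounds.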